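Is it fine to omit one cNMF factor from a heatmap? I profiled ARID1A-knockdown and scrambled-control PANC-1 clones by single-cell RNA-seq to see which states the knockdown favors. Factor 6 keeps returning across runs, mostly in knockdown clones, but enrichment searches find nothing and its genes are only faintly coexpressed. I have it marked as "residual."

Omitting it could hide increased heterogeneity, because NMF can group cells that each switch on different genes. Measure how well its top cells correlate across its top 20 genes, and whether clones with higher usage spread farther around their PCA centroids. Compare both statistics with factors refitted on 30 gene-wise shuffles. Less similar cells and a stronger link to spread point to transcriptional variability. Exclude depth effects and seek independent evidence, such as ATAC peak entropy, before using that label. It does not appear in every line, and it can recur with different genes.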